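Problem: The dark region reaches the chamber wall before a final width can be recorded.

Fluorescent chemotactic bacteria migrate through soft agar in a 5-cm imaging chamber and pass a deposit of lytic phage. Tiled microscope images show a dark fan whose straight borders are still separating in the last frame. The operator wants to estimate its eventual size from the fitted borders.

Likely cause: The chamber is too short to reveal the outcome. Attractant survives in the killed region and can guide the neighboring fronts back together, reducing the fan to a slender trail made by a traveling infection. Projected borders miss this reversal.

Remedy: Switch to a 24-cm plate under mineral oil and image for about two days. Accept a width once it stops changing at the front and infection advances at front speed. Do not substitute a simulation with exponential lysis times or one pooled nutrient and attractant, since either can conceal rejoining.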